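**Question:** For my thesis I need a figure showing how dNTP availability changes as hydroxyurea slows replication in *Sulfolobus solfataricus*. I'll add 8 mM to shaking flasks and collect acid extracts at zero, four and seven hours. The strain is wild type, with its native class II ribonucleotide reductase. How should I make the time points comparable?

**Best answer:** Two things may drift along this series: demand for the compound, and the fraction of your sample able to retain it. Lower demand leaves leftovers if production continues, but a growing share of empty material dilutes them.

Hydroxyurea should leave your reductase running while forks slow. It also kills cells, so later samples may carry plenty of biomass with no nucleotides inside. A plot per biomass could slope downward and pass for failing synthesis.

Measured against NTPs, the likelier picture is a two- to threefold gain in dATP, dGTP and dTTP, probably from going unspent, and up to a twofold loss of dCTP. Treat that as a rough guide to test, because experience elsewhere is uneven.

At every time point, harvest equal cell numbers (about 3 × 10¹⁰) from treated and untreated flasks, count intact cells, and quantify the four NTPs along with the four dNTPs. Plot summed NTPs per intact cell first, since an upward drift would drag your ratios down. If that line is flat, show each dNTP/ΣNTP relative to its control. If it isn't, show each dNTP per intact cell.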